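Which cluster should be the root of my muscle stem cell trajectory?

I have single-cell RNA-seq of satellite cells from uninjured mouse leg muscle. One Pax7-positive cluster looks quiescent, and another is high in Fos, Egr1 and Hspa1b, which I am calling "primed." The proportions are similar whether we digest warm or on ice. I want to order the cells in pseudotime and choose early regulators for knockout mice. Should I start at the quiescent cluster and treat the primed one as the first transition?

Before choosing a root, establish that the primed state exists in the mouse. Otherwise your knockouts may target a response to digestion. Matching proportions cannot settle this, because cells on ice can still induce heat shock genes, along with cold-specific ones. That evidence comes from a single system, so test your own muscle.

Run replicate 30-minute digests with 10 mM 4-thiouridine, shielded from light. This dose is unsuitable for long digests. Add an unlabeled digest for background and, if feasible, muscle labeled equally long in the animal and homogenized, to identify naturally fast turnover.

Fix the cells in 80% methanol, treat with 10 mM iodoacetamide overnight at room temperature, and quench with DTT before making libraries. Count T-to-C changes with base quality of at least 20, excluding genetic variants. Discard molecules carrying two or more, recluster with identical settings, and try neighboring cutoffs.

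If the primed cluster merges away and its markers label weakly in intact muscle, build your trajectory and shortlist from the cleaned counts. If it survives, confirm it in tissue sections before breeding mice, because some new molecules escape labeling.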